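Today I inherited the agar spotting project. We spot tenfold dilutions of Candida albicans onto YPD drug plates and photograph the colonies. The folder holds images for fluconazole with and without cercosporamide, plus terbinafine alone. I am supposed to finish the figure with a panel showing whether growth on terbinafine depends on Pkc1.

Matching the fluconazole panel would look tidy, but cercosporamide can give a false negative with terbinafine and is said to protect even hypersensitive mutants. Both antifungals hit ergosterol synthesis, yet each pairing needs its own check. I will pour staurosporine plates.

The support for that choice is modest, and broth doses may not carry over to agar. I will first try twofold steps from about 5 to 1,000 ng/mL and keep the highest that leaves spots nearly normal. Then I need solvent, inhibitor, terbinafine and combination plates, including drug levels that only mildly weaken growth. After two days at 30°C, I will score each against its terbinafine-free counterpart.

If the combination does nothing extra, a micafungin pairing will tell me whether the inhibitor is active. Compatibility is a separate question, so I will look for stronger spots on inhibitory terbinafine and include a hypersensitive strain if we have one. Rescue would send me to another inhibitor. Weaker spots would implicate Pkc1, but staurosporine is too broad for me to claim more without genetics.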